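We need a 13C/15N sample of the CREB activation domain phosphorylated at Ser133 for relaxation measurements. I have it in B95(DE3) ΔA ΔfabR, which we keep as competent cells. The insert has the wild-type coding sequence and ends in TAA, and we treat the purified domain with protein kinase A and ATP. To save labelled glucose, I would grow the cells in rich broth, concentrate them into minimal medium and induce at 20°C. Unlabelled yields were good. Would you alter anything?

I would keep your plan. Concentrated cultures cause trouble in strains without release factor 1 when phosphoserine has to be inserted at an amber codon. Near-cognate tRNAs can then supply the wrong residue, producing abundant full-length protein with little phosphate. That situation calls for dilute growth in complete labelled medium and warm induction.

Although your host lacks the release factor, position 133 is an ordinary serine codon, and the kinase adds the phosphate after purification. There is no amber site to misread, so expensive complete medium would buy you no extra phosphorylation.

Build up biomass in broth, pellet it gently, wash it and resuspend it in minimal medium containing 13C glucose and 15N ammonium chloride. Allow about an hour for recovery, then induce at 20°C as before. Calculate the volume from your unlabelled yield, allowing for losses during cleanup. Follow the kinase reaction until the mass has risen by 80 Da, remove the enzyme and nucleotide, and exchange into your NMR buffer.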